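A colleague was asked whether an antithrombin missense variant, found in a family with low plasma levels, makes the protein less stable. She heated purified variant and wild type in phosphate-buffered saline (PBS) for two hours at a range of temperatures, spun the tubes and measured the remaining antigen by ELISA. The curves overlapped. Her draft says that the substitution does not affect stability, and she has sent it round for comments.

The conclusion holds only for dilute buffer. In the body, antithrombin is surrounded by concentrated macromolecules, which favour self-association. A variant can match wild type in PBS yet be clearly less stable when crowded, so this could be a false negative.

She should repeat the experiment with both proteins, each with and without a crowder. Mix one volume of 1 mg/ml protein with three volumes of either buffer or 40% (w/v) Ficoll 70 in that buffer, giving zero or 30% Ficoll. Heat all four combinations together in triplicate for two hours, at 2°C intervals around each transition. Chill, spin at 10,000 × g for 20 minutes and assay the supernatants by polyclonal ELISA.

Normalize each series to its own 4°C control and fit the midpoint, T50. Calculate ΔT50, variant minus wild type, in each medium. Report both values and ΔT50(Ficoll) − ΔT50(buffer) with confidence intervals. A negative difference means Ficoll selectively disadvantages the variant.

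Evidence on how often buffer hides defects is thin, so her variant may still prove normal.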